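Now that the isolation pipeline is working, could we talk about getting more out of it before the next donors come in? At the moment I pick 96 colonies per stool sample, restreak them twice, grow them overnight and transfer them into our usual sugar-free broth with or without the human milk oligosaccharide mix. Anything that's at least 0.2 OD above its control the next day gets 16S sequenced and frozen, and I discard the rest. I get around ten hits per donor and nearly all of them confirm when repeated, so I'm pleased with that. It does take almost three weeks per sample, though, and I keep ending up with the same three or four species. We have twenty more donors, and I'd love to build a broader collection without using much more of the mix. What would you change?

I'd change which colonies reach the assay. Random picking favours abundant species, and a next-day cutoff of 0.2 favours fast, strong growers. Your excellent confirmation rate shows the hits are real, but says nothing about what you're discarding.

1. Identify before screening. Use MALDI-TOF if available, or colony 16S, and test only one or two isolates per species per donor. This saves mix while keeping some strain variation.
2. Restreak twice only for keepers. Screen after one streak, freeze the whole plate in 15 to 20% glycerol, then purify and retest hits. This should save several days.
3. Read the same plates again at 48 and 72 hours, keeping anything consistently around 0.1 above its control for a retest.
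4. Diversify the plating. Pick small, late colonies at five to seven days, and add mucin agar and an ethanol-treated aliquot for spore formers.
5. Include a glucose well. Isolates that fail there too may need a richer broth, so aren't yet negatives.
6. Spend some of the saved mix on a second broth with its own controls, such as yeast-Casitone (YCFA without fatty acids). A broth can hide milk oligosaccharide use even when glucose growth is good. How widely this happens is unclear, so keep the second broth only if it adds hits.

Try this on the next two donors, and run TLC on some negative supernatants from both broths before discarding isolates, since using one minor component may barely change OD. Freeze stool aliquots in glycerol so you can batch donors and return to them.

If diversity stays low, try a small enrichment on a single purified milk oligosaccharide. Enriching on the whole mix would probably favour your usual winners.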